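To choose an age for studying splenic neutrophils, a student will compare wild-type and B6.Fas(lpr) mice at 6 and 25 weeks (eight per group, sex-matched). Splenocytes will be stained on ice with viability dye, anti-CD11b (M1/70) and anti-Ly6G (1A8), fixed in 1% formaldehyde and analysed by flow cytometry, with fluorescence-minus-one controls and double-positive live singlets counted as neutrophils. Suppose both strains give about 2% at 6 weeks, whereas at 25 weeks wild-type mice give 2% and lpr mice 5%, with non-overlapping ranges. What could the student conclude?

A neutrophil released from the spleen goes into cold buffer, where its metabolism and membrane traffic slow. Handling may bring extra CD11b to its surface, but it was already positive, and it keeps its Ly6G. It meets the viability dye and antibodies before formaldehyde, so its identity is recorded while the epitopes are intact. A long wait could kill some neutrophils, but to create this difference, you would need to lose about 60% of them selectively from the older wild-type samples. That is implausible with prompt, matched processing.

Could another myeloid cell in a diseased spleen land in the same gate? A monocyte binds anti-CD11b, but 1A8 recognises Ly6G without the Ly6C cross-reactivity of anti-Gr-1. Eosinophils are generally negative or dim. Such cells would have to make up three percentage points, most of the lpr gate, to explain the result, which is unlikely for a distinct Ly6G-bright population of live singlets. Immature neutrophils may be included, but they belong to the lineage you are counting.

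Meanwhile, the older lpr neutrophil is surrounded by accumulating lymphocytes, especially double-negative T cells. These dilute its share, so the percentage probably understates the increase in neutrophils per spleen.

Your student can conclude that splenic neutrophil frequency is about 2.5 times higher in lpr mice at 25 weeks, with no evident difference at 6 weeks. Of the two ages, 25 weeks is the one for studying the expansion, with 6 weeks as an early baseline. Total splenocyte counts would give absolute numbers, while dating the onset would require intermediate ages.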